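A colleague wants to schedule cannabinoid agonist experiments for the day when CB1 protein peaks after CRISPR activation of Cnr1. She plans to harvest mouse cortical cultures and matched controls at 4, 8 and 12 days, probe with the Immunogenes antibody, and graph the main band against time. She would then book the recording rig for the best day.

That graph could look flat despite successful activation. The main band, at 33 kDa, changes little, while the paler one at 45 kDa grows roughly two- to fivefold. Since labs disagree on this pattern, she should check it by graphing both. Each needs to be read within its linear range, found by serial dilution, then normalized to actin and divided by its same-day control mean. If both curves are flat, she should try another antibody. Otherwise, she should book the rig for the day the responding band peaks.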